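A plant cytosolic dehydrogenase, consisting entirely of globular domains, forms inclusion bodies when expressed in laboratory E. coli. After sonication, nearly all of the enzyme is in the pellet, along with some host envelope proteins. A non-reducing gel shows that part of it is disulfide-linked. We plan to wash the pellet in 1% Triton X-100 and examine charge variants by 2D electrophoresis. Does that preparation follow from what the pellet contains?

The usual Triton wash has a flaw when aggregates are anchored in membranes: it can enlarge them until focusing buffer cannot dissolve them, probably by exposing transmembrane segments that stick together.

That reasoning requires a membrane anchor, and this cytosolic enzyme has none. Its pellet forms because dense protein particles sediment alongside separate envelope fragments. Triton extracts some of that contamination while leaving the particles behind.

It follows that the usual preparation is appropriate. Wash with 1% Triton, spin, rinse with plain buffer, dissolve in urea/thiourea/CHAPS/DTT, clarify and focus.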